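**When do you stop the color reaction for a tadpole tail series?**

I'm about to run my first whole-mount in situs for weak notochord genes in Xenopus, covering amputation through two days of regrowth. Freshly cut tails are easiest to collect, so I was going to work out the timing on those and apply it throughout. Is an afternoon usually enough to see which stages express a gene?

Work out your timing on healed tails. A fresh cut gives reagents a way into the notochord, but epithelium covers it within a day, so an afternoon's development can leave older samples blank despite real expression.

For one- and two-day regenerates, use a 15-minute proteinase K digestion, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple containing levamisole. Evidence for those exact times is slim, so check on spare regenerates that the tissue holds together and sense controls stay pale.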